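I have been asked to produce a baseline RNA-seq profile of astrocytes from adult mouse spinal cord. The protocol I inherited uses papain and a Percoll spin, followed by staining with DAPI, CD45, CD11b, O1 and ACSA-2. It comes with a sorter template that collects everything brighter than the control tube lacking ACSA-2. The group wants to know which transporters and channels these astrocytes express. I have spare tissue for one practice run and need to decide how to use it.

I should collect only the ACSA-2-high population, and spend the practice run checking that boundary. In adult brain, the intermediate events that our template would accept carry both neuronal and endothelial RNA. Few neurons will survive my digestion, but that is no protection, since a fragment without a nucleus can hold RNA and pass as a DAPI-negative singlet. CD45, CD11b and O1 target neither source. I could end up listing neuronal channels as astrocytic.

I will keep the viability, singlet and exclusion gates, then draw high and intermediate gates separately. Viewing each on forward versus side scatter should help me place the line, because their profiles differ in brain.

For qPCR, I will save unsorted suspension, a high-only sort and a high-plus-intermediate sort. I want Aldh1l1 and Aqp4 enriched, with Snap25, Syt1, Pecam1 and Tie1 very low. If those four persist, I will tighten the gate.

The evidence is limited and comes from whole brain, so cord needs this check. I may also lose truly dim astrocytes, which I will note when handing over the profile.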